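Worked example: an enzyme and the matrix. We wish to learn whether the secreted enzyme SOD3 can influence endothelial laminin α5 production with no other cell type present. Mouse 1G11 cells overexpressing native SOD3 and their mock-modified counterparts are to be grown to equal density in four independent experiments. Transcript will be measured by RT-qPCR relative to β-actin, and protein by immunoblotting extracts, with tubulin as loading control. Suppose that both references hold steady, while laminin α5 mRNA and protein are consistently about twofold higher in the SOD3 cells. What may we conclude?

We begin with the measurements. The cultures are matched for density, the mock cells have undergone the same modification procedure, and both references are steady. A twofold rise that recurs in four experiments, and appears by two independent methods, is therefore a credible effect of SOD3 expression. Because the cultures contain only 1G11 cells, no other cell type can be relaying the signal.

We might wonder whether overexpression puts SOD3 somewhere in the cell that it would not normally reach. The native protein retains its signal peptide, however, so it enters the endoplasmic reticulum as it is made and follows the usual secretory route, after which much of it binds heparan sulfate on the cell surface and matrix. An artefact would require a misplaced fraction to drive the response while the correctly delivered enzyme did nothing, and nothing here suggests that. Our question is also whether SOD3 can influence these cells, which does not depend on identifying its precise site of action.

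The similar increases in transcript and protein are most simply explained by more mRNA supporting more translation. Since RT-qPCR measures abundance, the extra mRNA could come from either faster transcription or slower decay.

We conclude that raising SOD3 expression is sufficient to increase laminin α5 mRNA and protein about twofold in 1G11 endothelial cells, with no other cell type required.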